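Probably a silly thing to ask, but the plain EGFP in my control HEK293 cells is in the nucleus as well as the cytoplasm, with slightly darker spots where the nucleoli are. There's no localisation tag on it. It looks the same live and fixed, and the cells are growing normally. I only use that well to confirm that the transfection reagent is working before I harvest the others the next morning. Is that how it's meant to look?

Yes, that's exactly how it should look. EGFP is only about 27 kDa, small enough to diffuse through nuclear pores, so without a localisation tag it fills both the cytoplasm and the nucleus. The nucleoli look darker because they're densely packed and partly exclude it.

The nucleus can even look a little brighter than the cytoplasm, and big differences in brightness between cells are normal after transient transfection.

Your reagent is working, so if the proportion of green cells is about what you usually get, go ahead and harvest the other wells in the morning.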